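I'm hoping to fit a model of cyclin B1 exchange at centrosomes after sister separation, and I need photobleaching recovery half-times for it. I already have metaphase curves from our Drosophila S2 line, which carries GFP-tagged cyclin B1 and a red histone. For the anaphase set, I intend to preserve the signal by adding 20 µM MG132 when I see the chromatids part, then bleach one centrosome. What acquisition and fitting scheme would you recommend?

With S2 cells, MG132 given at separation arrives roughly 30–60 minutes too late. Cyclin B1 would keep disappearing during your recovery, and the fit would confuse destruction with exchange. Your timing suits human RPE1 or U2OS cells, where the drug acts quickly.

Instead, register plenty of untreated metaphase cells, regardless of how close to separation they seem. Image them once, add MG132 to 20 µM and start a timer. With the drug left in, revisit them every five minutes for at least an hour. Use those entering anaphase about 30–60 minutes into treatment. Earlier ones will generally exit, and the remainder will probably stall in metaphase. This range is only thinly supported, so compare fates with onset times on your first day.

Once a cell shows persistently separated, condensed chromatids and steady centrosomal signal, bleach it before any return to a metaphase-like arrangement. Image rapidly, correct for background and imaging-induced fading, and fit I(t) = I₀ + A(1 − exp(−kt)). If that fits well, the half-time is ln(2)/k. Report it as describing an anaphase-like state with continuing Cdk1 activity.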